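An endpoint borrowed from a fast system can arrive before a slower one has shown anything. Brain slices from normal mice infected with prions lose neurons many weeks later than slices that overproduce prion protein. An endpoint adapted from the faster slices leaves no damage to measure, although degeneration is on its way.

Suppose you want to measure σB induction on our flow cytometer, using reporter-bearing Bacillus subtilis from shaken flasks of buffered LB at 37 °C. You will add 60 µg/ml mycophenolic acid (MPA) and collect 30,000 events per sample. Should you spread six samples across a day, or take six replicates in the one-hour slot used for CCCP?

Reusing the slot assumes that both stimuli keep the same pace, and replication cannot reveal a response that has yet to develop. CCCP is the counterpart of the fast slices, and MPA of the normal ones. Six early samples would probably agree nicely on a false negative.

Book the day. In a mother machine, 40 µM CCCP produces a transient signal, half-maximal at about 20 minutes, while your MPA dose takes about 190 minutes and stays high. Flask cultures also respond slowly, but their plateau needs locating. Sample at 0, 2, 4, 6, 8 and 10 hours alongside DMSO controls, diluting into matching medium to avoid stationary phase. Then put your replicates where the signal has levelled off.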